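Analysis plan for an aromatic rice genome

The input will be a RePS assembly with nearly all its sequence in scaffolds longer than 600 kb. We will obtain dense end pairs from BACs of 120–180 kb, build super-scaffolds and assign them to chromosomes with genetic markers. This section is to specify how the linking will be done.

A clone's ends can skip whole scaffolds only when its insert is longer than they are. With 30 kb rice scaffolds in RePS, BACs four to six times longer can nearly double the span, which calls for intermediate links first, such as order borrowed from a collinear relative. Our scaffolds exceed 600 kb, several times the insert length, so pairs will mostly fall within a scaffold or connect immediate neighbors. Bridging is unnecessary. We will link directly with BAC pairs, anchor to the map and run the routine span and marker checks.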